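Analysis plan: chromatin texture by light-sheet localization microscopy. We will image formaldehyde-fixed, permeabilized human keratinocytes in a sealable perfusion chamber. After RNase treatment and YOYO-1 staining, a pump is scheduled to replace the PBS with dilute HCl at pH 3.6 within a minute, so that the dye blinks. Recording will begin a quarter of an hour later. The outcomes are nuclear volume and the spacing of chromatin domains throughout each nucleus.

These images arise when acid darkens most of the dye and leaves single molecules flashing, but a sudden pH drop also contracts the specimen. Expect fixed nuclei to lose roughly 40% of their volume within ten minutes, although low salt would suggest swelling. Changing the illumination cannot prevent this, so we amend the plan.

We will fill the chamber with fresh PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, then stop the pump and seal it. Gluconic acid will accumulate over three to five hours, distorting nuclei much less and improving the localization data. A duplicate chamber will track pH toward 3.7. Recording will start when fluorescence reaches about 20% of its initial level and isolated flashes appear under 1–2 kW/cm² near 490 nm.

Because the shrinkage estimate rests on limited evidence, we will compare volumes, EdU focus spacings and focus counts in the same nuclei by confocal microscopy before and after acidification. Gradually acidified samples will receive no volume correction.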